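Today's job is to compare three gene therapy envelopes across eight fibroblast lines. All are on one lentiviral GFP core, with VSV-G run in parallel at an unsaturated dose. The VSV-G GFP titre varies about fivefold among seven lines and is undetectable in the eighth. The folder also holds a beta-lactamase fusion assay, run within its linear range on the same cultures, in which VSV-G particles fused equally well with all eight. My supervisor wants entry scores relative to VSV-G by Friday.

I need to know what the variation in my denominator represents. Dividing by VSV-G goes wrong when lines differ in how well VSV-G gets them to take up the core. A poor control signal then exaggerates the other envelopes, and an absent one can get a perfectly usable line thrown out.

The fusion data settle that here. VSV-G delivers particles into the cytoplasm equally across the panel, so its GFP differences arise after entry, in steps the vectors share. That makes it a reasonable measure of each line's support for this core, and I can do the analysis as requested.

I will convert each positive fraction p to −ln(1 − p), subtract the similarly converted background and divide by stock volume. Then I will divide each test envelope's value by the VSV-G value from the same line and compare those ratios across lines. The eighth line admits the control but fails to express its reporter, so I will leave it out of the ratios and record a post-entry failure.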